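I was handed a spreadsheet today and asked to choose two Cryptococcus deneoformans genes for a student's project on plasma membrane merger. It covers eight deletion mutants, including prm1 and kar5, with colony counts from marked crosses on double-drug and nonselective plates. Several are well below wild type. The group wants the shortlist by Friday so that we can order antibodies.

I could sort by colony frequency, but that would rank fusion and subsequent growth multiplied together, and the student needs only the first. The kar5 row warns me of this. These cells often fuse their nuclei early, and without Kar5 in even one parent I would expect to lose roughly two thirds to three quarters of the colonies despite normal membrane merger. Holding both markers in a dikaryon does not guarantee a colony. Any of the unknowns could behave similarly.

I will calculate R, the dilution-corrected share of double-resistant colonies relative to wild type, just to pick candidates for imaging. For each, I will cross mutant parents, one fluorescent, and score around 100 pairs linked by conjugation tubes at 24 hours. The share with both cells lit, divided by the wild-type share, gives F. A prm1 by prm1 cross will be my fusion-defective control.

The lowest F values get the antibodies. Mutants with low R and normal F go on a separate list, marked "possible outgrowth defect" until someone tracks individual products.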